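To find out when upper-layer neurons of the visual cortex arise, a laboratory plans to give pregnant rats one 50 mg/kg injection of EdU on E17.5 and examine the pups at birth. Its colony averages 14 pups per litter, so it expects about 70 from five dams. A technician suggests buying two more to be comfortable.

1. Why might 70 be too hopeful?

The average describes untreated pregnancies. EdU harms dividing cells, and a single dose beyond roughly 25 mg/kg can mean fewer newborns, even when given this late.

2. What should come before buying extra animals?

The laboratory should lower the dose to 25 mg/kg. From there down to 10 mg/kg, litters change little and sensitive click detection still shows the neurons clearly.

3. How can it check that choice?

Since the threshold is imprecise, it should compare its first deliveries with colony figures, moving toward 10 mg/kg if litters are small and staining is strong.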